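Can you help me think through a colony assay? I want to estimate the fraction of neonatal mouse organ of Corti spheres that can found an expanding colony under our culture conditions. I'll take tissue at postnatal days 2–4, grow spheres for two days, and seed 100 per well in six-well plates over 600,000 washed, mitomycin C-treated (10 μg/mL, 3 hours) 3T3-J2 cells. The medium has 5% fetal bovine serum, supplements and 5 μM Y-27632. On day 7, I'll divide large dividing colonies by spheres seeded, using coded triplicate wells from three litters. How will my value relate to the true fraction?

The obvious reading is that colonies divided by spheres seeded directly estimates the fraction you want, so 20 large dividing colonies from 100 spheres means about 20%.

That would fail if the feeders kept dividing, because they could crowd out real colonies or form patches that you counted by mistake. However, three hours in 10 μg/mL mitomycin C is a standard arresting treatment for 3T3-J2 cells, and washing removes the drug before the spheres arrive. Compact epithelial colonies also look quite different from the surrounding fibroblasts.

The count could also run low if neighbouring colonies merged. A well offers about 960 square millimetres, and 20 colonies each roughly a millimetre across would cover under 2% of it. With evenly spread spheres, you would lose perhaps one colony per well to merging, which is less than the counting noise. At a true fraction of 20%, that noise is roughly four percentage points per well, or a little over two for a triplicate mean.

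The serum, feeders and Y-27632 will influence how many spheres succeed, but they are part of the conditions you are asking about. Average the wells within each litter, then report the mean and spread across the three litters. The straightforward reading holds, and your value should be close to the true fraction of spheres that found an expanding colony by day 7 in this system.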